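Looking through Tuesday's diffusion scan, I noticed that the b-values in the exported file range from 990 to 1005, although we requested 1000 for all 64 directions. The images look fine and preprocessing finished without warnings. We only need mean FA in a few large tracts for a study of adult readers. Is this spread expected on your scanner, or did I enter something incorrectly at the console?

That spread is normal, and it doesn't suggest you entered anything incorrectly. Many scanners export the b-value calculated for each direction, which varies slightly with rounding and contributions from the imaging gradients. Yours are all within 1% of the request, which is of no concern for mean FA in large tracts.

Fit the tensor using the exported b-values and the rotated b-vectors from motion correction, and keep the same protocol for your remaining participants. Tuesday's scan is fine to use.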